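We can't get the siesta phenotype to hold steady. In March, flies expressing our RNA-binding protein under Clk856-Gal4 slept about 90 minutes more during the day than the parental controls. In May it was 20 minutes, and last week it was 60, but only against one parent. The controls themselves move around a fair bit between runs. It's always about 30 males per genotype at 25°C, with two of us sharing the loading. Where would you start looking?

I'd start with the statistics, because you may have a steady, modest effect. If your fly-to-fly SD is around 90 minutes, 30 per group gives each difference a 95% interval of roughly plus or minus 45 minutes. Results of 90, 20 and 60 could all come from a true effect near 55. Analyze the runs together with run as a block, comparing against each parent, and see whether the genotype effect really varies.

For the wandering controls, look first at temperature, since the siesta is sensitive to it and light. Put a logger beside the monitors, as shelves can warm up after lights-on. Next comes fly history, so match rearing density, use males aged 3 to 5 days, and house them in equal groups, because social experience changes daytime sleep. Then check loading and food. Each of you should load half of every genotype, with brief CO2 and one fresh food batch. Splitting the old data by loader and monitor is the quickest check on those.

Next time, use about 60 males per genotype, mixed across monitors, discard the first two days, and score the following four, excluding flies that die. Plan on three independent crosses.

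If the effect still holds against only one parent, suspect background and backcross both lines for five or six generations. Even if it holds against both, check that your flies differ from Clk856-Gal4 driving unrelated proteins, such as GFP and lacZ, before crediting your protein. With tim-Gal4, expressing an unrelated protein can itself shift day/night activity, which parental controls can't reveal, though it's unclear whether Clk856-Gal4 does the same.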